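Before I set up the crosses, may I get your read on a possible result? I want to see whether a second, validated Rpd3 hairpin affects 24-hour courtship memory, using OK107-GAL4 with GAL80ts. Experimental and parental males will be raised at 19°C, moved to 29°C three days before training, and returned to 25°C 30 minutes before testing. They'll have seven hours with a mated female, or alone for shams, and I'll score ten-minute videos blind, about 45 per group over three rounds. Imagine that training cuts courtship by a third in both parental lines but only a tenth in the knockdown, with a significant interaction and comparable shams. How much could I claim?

You could claim that knocking down Rpd3 in adult OK107-expressing neurons, which prominently include the mushroom bodies, impairs 24-hour courtship memory. I'd say impaired, because a tenth may still be some memory.

My first thought is the heat, since several days at 29°C can change how flies behave. But both parental lines get the same shifts and still suppress courtship by a third, so heat alone can't explain it. Could the knockdown males just be poor courters, with little room to drop? Comparable shams answer that. And the significant interaction is the test you need, because it shows directly that training has a different effect depending on genotype.

Then there's development. Rearing at 19°C keeps GAL80ts repressing the hairpin until adulthood, so a wiring defect is an unlikely explanation. If this hairpin targets a different stretch of Rpd3 and agrees with your first, a shared off-target effect becomes unlikely too. Blind scoring and about 45 males per group over three rounds make it a solid comparison.

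As for wording, Rpd3 won't recover during 30 minutes at 25°C, so it will be low through training, consolidation and recall. I'd write that adult Rpd3 is required in these neurons for normal 24-hour memory, without assigning it to one stage. Go ahead and set up the crosses.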